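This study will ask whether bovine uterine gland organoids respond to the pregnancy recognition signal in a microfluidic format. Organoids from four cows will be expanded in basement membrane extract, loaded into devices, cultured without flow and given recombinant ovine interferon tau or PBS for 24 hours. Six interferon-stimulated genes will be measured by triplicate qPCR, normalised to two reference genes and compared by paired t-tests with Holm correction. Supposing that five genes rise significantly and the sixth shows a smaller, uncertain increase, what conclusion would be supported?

The roughest moment for your organoids is probably loading, when they are released from their matrix, pipetted and pushed into a channel. Some may deform or fragment. However, gland organoids are routinely broken up at passage, and the pieces reseal and continue growing. Once inside, they experience no flow, so there is no continuing shear, although larger ones may press against the walls.

For that damage to explain your result, it would have to induce interferon-stimulated genes selectively in the treated devices. The PBS organoids from each cow undergo the same loading and confinement, so any injury response should appear in their baseline too. Severe damage would more probably weaken the response to treatment. Changes in shape could matter for a claim about gland architecture, but a cell does not need to sit in a perfect sphere to detect interferon.

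During the static incubation, interferon tau must diffuse to the cells, and some may adsorb to the device. Over typical device distances, 24 hours is ample, and losses would reduce the induction rather than create it. The ovine protein acts on bovine type I interferon receptors, triggering STAT signalling within minutes of arrival and target transcription within hours. Many of these transcripts remain elevated at 24 hours, so you should be sampling the cells while they are still responding.

You could conclude that bovine uterine gland organoids in this static microfluidic format respond to interferon tau by inducing interferon-stimulated genes. Five significant increases after Holm correction, with cow as the paired unit, support that well. Report the sixth with its estimate and confidence interval as inconclusive, since it neither demonstrates a lack of response nor undermines the other five. The experiment does not establish how the response compares with conventional culture or the pregnant uterus, but it answers the question you asked.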